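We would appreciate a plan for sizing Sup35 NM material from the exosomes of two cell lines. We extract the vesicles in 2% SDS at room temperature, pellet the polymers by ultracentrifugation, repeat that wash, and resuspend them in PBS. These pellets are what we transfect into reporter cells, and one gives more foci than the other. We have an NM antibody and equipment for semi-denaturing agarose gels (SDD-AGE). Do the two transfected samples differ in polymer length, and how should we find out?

SDD-AGE can mislead when the active sample is a whole vesicle, whose small or detergent-sensitive oligomers the gel would miss. That situation calls for cross-linking before lysis. Your cells, however, receive polymers that have already been washed in SDS and pelleted. Fragile assemblies have been dissolved and small ones discarded with the supernatant, so the gel sees the material you are testing. Go ahead with ordinary SDD-AGE.

1. Boil a small portion of each sample in SDS buffer and immunoblot a dilution series. Use the result to match the samples for NM, both on the gel and in transfections.
2. Resuspend the remaining material gently and identically. Sonication fragments polymers, so if you sonicate before transfection, take the gel sample afterward.
3. Cast a 1.5% agarose gel in TAE with 0.1% SDS.
4. Incubate the samples in loading buffer with 2% SDS for about 10 minutes at room temperature. Do not boil them, because that dismantles the polymers.
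5. Load them side by side, with soluble NM or a boiled aliquot to mark the monomer position.
6. Run at low voltage in TAE with 0.1% SDS, keeping the gel cool.
7. Transfer to nitrocellulose by capillary blotting, probe for NM, and take an unsaturated exposure.
8. Plot signal against migration distance, and compare the peak and spread of each smear. Slower migration indicates larger polymers, although the comparison is relative and gives no exact subunit count.
9. Repeat with independent extractions to see whether any shift exceeds the variation between preparations.

Describe the outcome as the size distribution of the extracted, SDS-resistant polymers. A reproducible shift would answer your length question, though it would not alone prove that length causes the difference in foci.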